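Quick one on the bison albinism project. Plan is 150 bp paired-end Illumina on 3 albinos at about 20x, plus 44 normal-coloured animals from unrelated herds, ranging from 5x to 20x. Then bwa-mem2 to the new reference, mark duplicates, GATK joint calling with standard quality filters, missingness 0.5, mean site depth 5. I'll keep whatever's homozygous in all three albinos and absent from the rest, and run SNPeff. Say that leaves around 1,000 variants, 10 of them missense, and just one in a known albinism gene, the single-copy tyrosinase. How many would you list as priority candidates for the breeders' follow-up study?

My first thought is whether the tyrosinase genotypes could be artefacts, since the caller only sees reads aligned at that position. At about 20x, a true heterozygote would show only the alternative allele roughly once in a million times, and this would have to happen in three animals. Random sequencing error is no better an explanation. Systematic mismapping is unlikely in a single-copy gene, and should also appear in normal animals.

The shallow controls are weaker. At 5x, a carrier could be missed a few percent of the time or more, and the missingness filter allows some animals to go uncalled. But an overlooked carrier is entirely compatible with recessive albinism. Only normal-coloured homozygotes would seriously undermine the candidate, and those would be hard to miscall as homozygous reference.

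I also need to ask what I would see if none of these missense changes were causal. Albinos sharing ancestry would still share many private homozygous variants, which readily explains a list of 1,000. However, ten missense changes among roughly 20,000 genes would rarely hit one of the few albinism genes by chance. The change could be tagging an unseen lesion in the same gene, but a coding change in the essential melanin enzyme is the simpler explanation.

I would list one priority candidate, the tyrosinase missense variant, and keep the other nine in reserve. The breeders should genotype it in the albinos' herds, expecting albinos to be homozygous, their normal-coloured parents heterozygous, and no normal animal homozygous.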